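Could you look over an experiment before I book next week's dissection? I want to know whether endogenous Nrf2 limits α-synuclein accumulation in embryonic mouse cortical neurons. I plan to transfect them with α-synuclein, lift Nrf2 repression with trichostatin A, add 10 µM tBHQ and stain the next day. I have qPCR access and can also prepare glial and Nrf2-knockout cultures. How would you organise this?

Spend the first dissection selecting your activator. At 10 µM, tBHQ begins to stress neurons independently of Nrf2, and you could get convincing target induction with no fall in α-synuclein. Oxidative stress offsetting the benefit is a plausible but unconfirmed explanation.

Grow astrocytes apart from astrocyte-free neurons. Give both 8 hours of 1, 10 or 50 µM tBHQ, or 5, 50 or 250 nM CDDO-TFEA. Read activation from astrocyte Srxn1 mRNA, because repressed neurons will not respond. Read stress from neuronal Jun, and count survivors at 24–48 hours. Among doses with comparable, strong Srxn1 induction, take one that leaves Jun and survival unchanged. Expect that to be CDDO-TFEA near 250 nM, but verify it.

Next, apply 1 µM trichostatin A for 8 hours, followed by your chosen compound for 24 hours. Check that Nrf2, Hmox1 and Nqo1 transcripts rise. Only the combination should lower α-synuclein, and it should fail in knockouts. Finally, repeat in fibril-seeded neurons, where you can expect aggregate staining to fall by roughly half.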